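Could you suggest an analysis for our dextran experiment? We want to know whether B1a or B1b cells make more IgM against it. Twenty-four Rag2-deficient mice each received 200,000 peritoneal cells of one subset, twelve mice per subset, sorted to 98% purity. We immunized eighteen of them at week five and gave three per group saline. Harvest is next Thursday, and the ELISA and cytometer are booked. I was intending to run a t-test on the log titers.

Build the analysis around the B1a and B1b cells you recover from each mouse. Even after a clean sort, B1a grafts can become mixed while B1b grafts stay largely B1b. Your t-test could then credit B1a cells with antibody made by CD5-negative cells and miss a real difference. Expressing titers per total B cell has the same weakness.

1. On Thursday, take serum and peritoneal lavage under the same mouse ID, and count the live lavage cells.
2. Identify B1 cells as CD19-positive, IgM-high, IgD-low, CD43-positive and CD23-negative. Apply CD5 afterward, placing the cutoff with a staining control and cells from an intact wild-type mouse.
3. For both subsets in every recipient, calculate subset number = live lavage cells × subset fraction of live cells. Graph these by group before you look at titers. This is the essential step.
4. Assay anti-dextran IgM, plus total IgM to confirm functional reconstitution.
5. For immunized mice, graph anti-dextran IgM against each count, colored by group. Compute Spearman correlations and inspect each group alone, since a gap between groups can create a pooled trend.
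6. With enough mice and counts that are not strongly correlated, fit log(specific IgM) = a + b × log(B1a + 1) + c × log(B1b + 1), and compare b with c. Your numbers may support only description.
7. Count splenic antibody-secreting cells and examine composition in the saline mice, because responders migrate and can lose CD5 on activation.

If the grafts stayed as sorted, run your t-test. If B1a grafts became mixed and titers track B1b counts in both groups, CD5-negative cells are the likely source, unless total B1 number predicts equally well, which suggests general engraftment. Distinguishing conversion from outgrowth would require congenic or allotype-marked donors.

Support for this pattern is limited and varies between laboratories, so use step 3 to see whether it applies to you.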